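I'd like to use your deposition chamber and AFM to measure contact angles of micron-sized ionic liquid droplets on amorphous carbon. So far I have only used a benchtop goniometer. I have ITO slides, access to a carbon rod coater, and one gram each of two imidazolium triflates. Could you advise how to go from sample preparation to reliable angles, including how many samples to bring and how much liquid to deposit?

I'd bring twelve slides: three per liquid, four for dose trials and two blanks. Sonicate them in detergent, water and isopropanol, then coat them together with about 20 nm of carbon. Check a blank by AFM, since rough ITO pins droplets. Polished silicon is a smoother alternative.

One gram each is ample. Load roughly 100 mg, degas under vacuum, and deposit slowly, keeping the source as cool as practical to limit decomposition. Try 20 and 50 nm nominal thickness, aiming for isolated droplets 1 to 3 microns across. Short-chain triflates can displace the carbon by roughly 70 nm, leaving droplets on ITO. The limit varies, so check between trial droplets by SEM for exposed ITO grains, and use a dose the coating survives, even if droplets are smaller.

Image promptly in gentle tapping mode, away from coating edges and under dry nitrogen because triflates absorb water. Fit spherical caps to at least 20 droplets per slide, and report variation between slides. Rescan a few with lower force to confirm the tip isn't flattening them.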